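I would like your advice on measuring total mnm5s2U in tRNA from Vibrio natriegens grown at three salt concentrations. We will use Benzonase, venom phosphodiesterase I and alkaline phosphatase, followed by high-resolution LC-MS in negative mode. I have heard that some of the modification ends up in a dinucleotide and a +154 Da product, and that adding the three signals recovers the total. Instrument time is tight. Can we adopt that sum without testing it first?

First find out which forms your own digest contains, by searching one full-scan chromatogram from beginning to end. The effect is established for E. coli tRNA, where a few percent stays as dinucleotide and an unknown share becomes the +154 product, so Vibrio calls for a check. Summing is the first thing to try for a total, but it needs testing before you rely on it.

1. Extract m/z 302.082 for the free nucleoside, 608.107 for the dinucleotide and 456.1 ± 0.2 for the +154 product. A small dinucleotide peak does not demonstrate full recovery.

2. Confirm each candidate by its isotope pattern, its modified-base fragments and its absence from a blank containing the enzymes without RNA.

3. If both extra forms are negligible, use ordinary calibration. If they are not, that calibration undercounts, although reporting detection alone remains workable.

4. To attempt a total, calculate (free area ÷ free response factor) + (dinucleotide area ÷ dinucleotide response factor) + (+154 area ÷ +154 response factor). Each factor is the peak area per unit amount of that form. A nucleoside standard provides only the first, so call the result semiquantitative if you use it for all three.

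5. Digest portions of one preparation with different enzyme doses and for different times. The total should remain constant even if the proportions shift.

6. Digest a known amount of an oligonucleotide containing mnm5s2U, and divide the amount found by the amount supplied. Validate another digestion if this recovery is poor. A free-nucleoside spike cannot substitute, since it bypasses cleavage from RNA.

With your limited time, do the search now and acquire all three ions at every salt concentration. Borrow no fixed correction from E. coli, and report the free nucleoside as a lower bound until you have shown the other forms to be negligible or accounted for.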